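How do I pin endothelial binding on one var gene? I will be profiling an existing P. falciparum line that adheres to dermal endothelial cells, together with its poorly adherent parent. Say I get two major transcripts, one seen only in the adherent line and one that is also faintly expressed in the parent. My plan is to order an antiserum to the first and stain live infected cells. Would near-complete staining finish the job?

**Best answer:** Order reagents for both, because staining cannot tell you which protein does the sticking. In rosetting, antibodies to a variant detected only in selected parasites can stain almost all mature infected cells, yet the adhesin is another variant, transcribed weakly in the control line. That comes from a single cultured line. Whether it applies to endothelial adhesion is not established, so check it in yours.

Express the likely receptor-binding domains of each abundant, enriched variant. Don't assume NTS-DBLα is the right region, since that is the usual choice for erythrocyte binding. Measure attachment of each protein to your endothelial cells, with known binding and non-binding domains as controls.

Next, raise IgG against each and titrate them side by side in your adhesion assay, including irrelevant and non-immune IgG. You will have to work out conditions for these cells.

Keep a domain that binds even if its antibody doesn't inhibit. Drop a variant that fails both tests when the other passes, and credit adhesion to the one with functional support.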